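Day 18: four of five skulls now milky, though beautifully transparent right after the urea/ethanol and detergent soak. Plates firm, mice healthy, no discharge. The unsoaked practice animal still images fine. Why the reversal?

Most likely it's the soak itself. Urea loosens and hydrates the collagen, and detergent removes lipid, which clears bone at first, but it can cloud over one to three weeks even when sealed, possibly through a local tissue reaction. Your unsoaked animal points to the treatment too, although it's only one mouse. Infection is unlikely with healthy mice and no discharge.

Focus through one milky skull under the dissecting scope to find the depth of the haze, then wet it with saline.

- If the bone is evenly white, it may be altered or just dry. Dry bone should improve within minutes of wetting, but sealed bone needs a small patch uncovered under anesthesia for this test. If it improves, seal promptly under a coverslip. Avoid soaking it again, since repeated clearing can worsen opacity.
- If the haze lies in or just under a glue layer, residual water or detergent may have whitened it or lifted it from the bone, even with a firm plate. Remove that layer, rinse well, blot the surface dry and recoat thinly. Surface roughness alone disappears on wetting and just needs a polish and topcoat.
- If there's a soft film with fine vessels, or bone that stays white, suspect tissue regrowth or remodeling. A surface membrane can be removed, but altered bone needs thinning or a glass window.

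Try the rescue on one mouse before touching the other three, and check your notes for what differed in the one that stayed clear, especially soak time, rinsing and sealing.

For the next cohort, I'd skip the soak if you're doing widefield imaging and use UV-curing optical adhesive (NOA61) under a coverslip. You can remove bubbles before curing, whereas cyanoacrylate or clear cement can set with permanent blind patches. Results with both soaks and coatings vary between labs, so first compare a few mice against your unsoaked prep for the full length of your experiment. If you need weeks of cellular imaging, use a cranial window. A weekly vessel photograph at fixed settings will show clouding before it costs you data.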